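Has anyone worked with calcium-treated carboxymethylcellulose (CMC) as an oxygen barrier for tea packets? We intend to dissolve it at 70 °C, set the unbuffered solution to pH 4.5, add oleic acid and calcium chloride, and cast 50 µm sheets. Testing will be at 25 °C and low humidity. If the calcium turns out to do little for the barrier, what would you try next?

Best answer: Look at how near your working pH is to the pKa of the groups you hope to connect. In that region, only some of them carry a charge, and whatever you add can tip the balance. A bridging ion may then seem ineffective because it was delivered under conditions that leave it few partners.

CMC has a pKa of about 4.4, so little more than half its carboxyls start out ionized, and calcium chloride may push that lower. You could write off calcium without having given it a fair chance.

I would change the anion before raising the dose. In pectin films, chloride leaves the casting mixture around pH 3.5, whereas the weakly basic acetate and propionate bring it to 4.4–4.8 and can make the film less permeable to oxygen, probably through additional carboxylate links. That finding isn't consistent from lab to lab, and for CMC alone it is just a lead. At pH 4.8, CMC is still only about 70% ionized.

Make parallel batches with equal calcium, using 186 mg anhydrous propionate for every 111 mg anhydrous chloride. Record each final pH, then test several sheets from each at your packet's humidity. Switch if propionate gives a lower permeance after you multiply by thickness.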